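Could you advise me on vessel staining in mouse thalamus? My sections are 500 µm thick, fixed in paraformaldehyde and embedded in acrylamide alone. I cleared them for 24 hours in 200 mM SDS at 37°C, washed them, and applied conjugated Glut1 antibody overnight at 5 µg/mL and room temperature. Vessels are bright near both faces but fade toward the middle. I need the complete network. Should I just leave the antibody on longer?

Yes, extend staining to three days at the same concentration and temperature. A dim center can reflect excessive clearing when SDS treatment reaches about three days, probably through epitope damage. Yours lasted only 24 hours, within the favorable window of one to two days, so the ordinary explanation fits: overnight is too short for antibody to reach the middle. Keep your clearing schedule and use ample antibody solution with gentle rocking. Timings give mixed results between labs, so image one section all the way through and confirm central vessels before staining the rest.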